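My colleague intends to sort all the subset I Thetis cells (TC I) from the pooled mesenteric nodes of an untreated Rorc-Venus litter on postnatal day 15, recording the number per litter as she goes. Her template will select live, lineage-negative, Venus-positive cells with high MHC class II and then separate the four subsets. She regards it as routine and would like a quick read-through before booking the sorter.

The template suits TC II–IV, nearly all of which are reporter-positive, but it will send close to half of her TC I to waste. At this age, that share of mesenteric node TC I gives no Venus signal despite having a TC I transcriptome. Borrowing RORγt-Cre fate-mapping mice would not solve this, as most of the same cells go unmarked. Weak or short-lived expression is probably behind both failures.

I recommend a separate TC I branch with no Venus requirement. Starting from live single cells, she should gate out TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 and Ly6C positives, plus cells high for Siglec-F. She should then collect the MHC class II-high, NCAM1-positive population. NCAM1 sets these cells apart from conventional dendritic cells, and adding CD45 is a sensible guard against NCAM1-bearing neural and stromal cells.

Venus belongs on a final display plot, so that her records give the total and the shares with and without signal. With that branch added, she should book the sort.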